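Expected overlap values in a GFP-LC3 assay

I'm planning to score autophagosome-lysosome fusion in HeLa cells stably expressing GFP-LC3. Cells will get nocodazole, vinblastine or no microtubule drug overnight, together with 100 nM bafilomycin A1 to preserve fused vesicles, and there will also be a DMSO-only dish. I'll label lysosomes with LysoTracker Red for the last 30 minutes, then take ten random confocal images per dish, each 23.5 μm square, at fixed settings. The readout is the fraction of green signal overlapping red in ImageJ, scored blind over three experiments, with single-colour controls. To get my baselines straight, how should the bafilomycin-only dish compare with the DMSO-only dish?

The intuitive expectation is that bafilomycin raises overlap, because it preserves GFP-LC3 delivered to lysosomes. Suppose instead that the finished experiment shows almost no overlap in any bafilomycin dish and is read as a fusion block, although the single-colour controls were clean and the DMSO cells stained well.

Working backwards leads to the labelling step. LysoTracker is a weak base that accumulates in compartments because they are acidic. Bafilomycin inhibits the V-ATPase that maintains this acidity. At 100 nM it largely removes LysoTracker staining within roughly an hour, so dye added after overnight exposure will have little gradient to follow. Fused vesicles may be plentiful and bright green, yet lack red signal. Single-colour controls test bleed-through, and the DMSO dish shows only that the dye works in acidic lysosomes. This failure is the expected outcome at this dose and duration.

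Prolonged bafilomycin can also impair fusion itself. That effect could be substantial, but it cannot be measured once the lysosomal marker has disappeared. The DMSO baseline has its own limitation, since GFP is quenched and degraded in acidic autolysosomes. Overlap there will be low even with normal fusion, arising mainly from newly fused vesicles and chance proximity.

The bafilomycin-only dish should therefore show many more green puncta, very little punctate red, and overlap near background, at or below the already low DMSO value. Any apparently high overlap would suggest that the threshold is admitting diffuse red haze. Both microtubule drug groups will sit at the same floor, so their effects on fusion will be unreadable. LysoTracker should be replaced with a pH-independent marker, such as LAMP1 immunostaining or pre-chased fluorescent dextran. Replacing bafilomycin with E-64d and pepstatin A, then fixing the cells to relieve acid quenching of GFP, would preserve cargo with less interference in fusion.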